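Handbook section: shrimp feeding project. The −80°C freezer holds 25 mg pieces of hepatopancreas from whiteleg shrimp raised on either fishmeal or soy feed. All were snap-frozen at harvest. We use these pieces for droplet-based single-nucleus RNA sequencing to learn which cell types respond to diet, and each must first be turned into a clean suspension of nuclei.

1. Thaw the piece directly in 1 mL of ice-cold salt-Tris buffer without the customary Tween-20. Thawing already frees the nuclei, and detergent can then ruin them.
2. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. This disperses the tissue, so skip any lysis incubation.
3. Strain through 40 µm and then 20 µm mesh, because debris can block the chip.
4. Wash, stain and check for smooth nuclear outlines. Try spare tissue first, since these timings are working values.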